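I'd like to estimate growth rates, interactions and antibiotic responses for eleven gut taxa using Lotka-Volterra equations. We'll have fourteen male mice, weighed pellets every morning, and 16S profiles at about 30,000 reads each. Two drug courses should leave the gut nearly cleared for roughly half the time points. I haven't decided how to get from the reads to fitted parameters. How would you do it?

Reads give you shares of a total, and fitting shares alone means declaring that total constant, although yours will collapse twice. Treat a variable as a constant, and its variation leaks into the estimates. Chemists see this when they assign an MRI contrast probe one potency across all concentrations. If potency actually rises with concentration, probably through clumping, the fitted slope exaggerates the dilute value.

For you, the leak probably ends up in the intercepts, which are the growth rates, and could make slow taxa look fast or the reverse. The evidence is modest, but under large swings growth rates from log-ratio fits can be uncorrelated with absolute ones. Interactions remain fairly consistent, though load enters through them alone, and antibiotic responses are the most consistent.

I would therefore measure total 16S copies per gram, divide by the grand mean, and calculate the variance. Well below 1, a log-ratio fit should serve. Near 1 or beyond, use absolute abundances for growth. Smooth each proportion as (p + 0.001)/1.011 for your eleven taxa, and multiply by scaled load. Then regress daily changes in log abundance on the preceding abundances and drug exposure, tuning separate ridge penalties for the three parameter classes by holding out whole mice.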